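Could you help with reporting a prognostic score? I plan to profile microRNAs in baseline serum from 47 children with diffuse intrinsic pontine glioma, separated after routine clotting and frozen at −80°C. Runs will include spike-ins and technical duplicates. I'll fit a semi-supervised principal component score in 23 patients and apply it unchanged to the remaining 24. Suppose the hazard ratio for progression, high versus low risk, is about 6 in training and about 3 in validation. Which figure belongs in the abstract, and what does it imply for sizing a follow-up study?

Your training estimate comes from the same outcomes that selected and weighted the microRNAs, so it is optimistic by construction. A fall from 6 to 3 with a frozen score is unsurprising.

Haemolysis deserves a thought, because red cells release miR-451a and miR-16, and spike-ins and duplicates would not reveal it. To create a false association, however, it would have to track later progression in both sets. Sporadic handling damage is more likely to weaken the association, and nothing here suggests otherwise. The miR-451a to miR-23a ratio is an easy check.

Imprecision matters more for planning. Assuming about 22 progressions in validation and balanced groups, the 95% interval around 3 is roughly 1.3 to 7.

Put the validation hazard ratio of about 3 in the abstract, with its actual interval and sample size, and label 6 as a training estimate in the results. Size the follow-up for something more cautious, such as 2. At 80% power and two-sided 5% significance, that needs roughly 65 progressions, or about 75 to 85 children. Assuming 3 would require only about 26 events, and assuming 6 about 10, which would leave you badly underpowered for a smaller but useful effect.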